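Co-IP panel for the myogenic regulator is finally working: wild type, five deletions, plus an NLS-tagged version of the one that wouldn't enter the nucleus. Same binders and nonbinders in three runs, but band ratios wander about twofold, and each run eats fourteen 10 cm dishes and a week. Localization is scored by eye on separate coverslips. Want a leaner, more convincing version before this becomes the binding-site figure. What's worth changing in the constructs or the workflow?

I'd switch to a luminescent co-IP, since your calls already reproduce and twofold scatter is ordinary for blots.

- Tag the partner with NanoLuc and capture GFP-tagged variants on nanobody beads. Start with one well of a six-well plate each, which takes about three days.
- Normalize bound luminescence to input and captured GFP, then to wild type. Include GFP alone and plot three independent transfections.
- Image those wells with Hoechst before lysis and measure nuclear to cytoplasmic ratios.
- If your NLS-tagged deletion binds, don't exclude that region yet, since the added NLS might replace a basic binding motif. If the region contains K-(K/R)-X-(K/R), mutate only X in the full-length protein, which usually preserves import. A nuclear nonbinder implicates the motif in association, while a binder leaves it unresolved.
- Add the candidate region alone to test sufficiency, plus a clustered point mutant, since deletions can misfold.

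Keep one existing blot beside the quantification.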